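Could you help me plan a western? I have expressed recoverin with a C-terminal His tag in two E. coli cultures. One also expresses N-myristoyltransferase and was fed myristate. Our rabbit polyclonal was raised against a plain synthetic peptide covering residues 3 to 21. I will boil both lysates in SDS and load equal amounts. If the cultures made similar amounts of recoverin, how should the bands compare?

Most people would probe with the rabbit serum and look for matching bands. However, the band from the transferase culture may be much weaker or absent, even with equal recoverin. A serum against an unmodified N-terminal peptide can be almost blind to the myristoylated protein. Boiling in SDS, using a polyclonal and leaving Gly2 out of the immunogen do not rule this out. The evidence rests on one antiserum, so test yours.

1. Probe a duplicate blot with anti-His, and use that to compare expression.
2. Purify recoverin from each culture and confirm by intact mass that the modified preparation has shifted fully, by 210 Da.
3. Blot a dilution series of each preparation with both antibodies.
4. Within the linear range, divide serum signal by His signal, then divide the modified protein's ratio by the unmodified protein's ratio.

A value near one means your serum measures total recoverin. A value near zero means it reports the unmodified form, and a faint band from the transferase culture may be just the protein that escaped modification.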